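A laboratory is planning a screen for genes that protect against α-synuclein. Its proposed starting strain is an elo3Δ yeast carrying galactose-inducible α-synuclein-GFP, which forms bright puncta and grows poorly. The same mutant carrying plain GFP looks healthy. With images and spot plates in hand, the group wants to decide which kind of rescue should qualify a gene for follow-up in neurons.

Each phenotype combines the effects of expression, membrane targeting and α-synuclein itself. Plain GFP captures only the first. The second can be large, because disrupted sphingolipid synthesis makes even harmless membrane-anchored GFP punctate and sometimes toxic. Isolating the third therefore requires an inert protein with the same destination.

Append Ras2's last nine residues to GFP's C terminus and match expression. For each construct, divide mutant growth by wild-type growth. Only α-synuclein's shortfall below anchored GFP's ratio might be specific, so prioritize genes that close this gap. Genes rescuing both equally may simply improve trafficking.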